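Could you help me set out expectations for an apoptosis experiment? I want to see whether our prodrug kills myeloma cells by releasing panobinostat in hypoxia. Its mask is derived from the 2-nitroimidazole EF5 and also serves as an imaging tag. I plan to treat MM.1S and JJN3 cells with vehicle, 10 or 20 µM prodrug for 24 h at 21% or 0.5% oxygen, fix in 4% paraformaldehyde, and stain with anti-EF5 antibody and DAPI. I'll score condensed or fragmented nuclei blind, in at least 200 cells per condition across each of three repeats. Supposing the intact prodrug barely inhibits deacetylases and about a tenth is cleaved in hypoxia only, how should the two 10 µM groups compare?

The hypoxic 10 µM group should show clearly more condensed and fragmented nuclei than the 10 µM group in air, in both cell lines. The group in air should stay near its vehicle control, while the hypoxic group should rise well above its own.

Cleaving a tenth of 10 µM releases roughly 1 µM panobinostat. Myeloma cells typically respond to a few to a few tens of nanomolar, so you would have tens to hundreds of times an active concentration. Even with gradual release, apoptosis should be evident by 24 hours, although the percentage may differ between MM.1S and JJN3. The 20 µM dose may add little, since the response could already be near its maximum for that time point.

The mask is also reduced to reactive intermediates in hypoxia, so could it be doing the killing? That is very unlikely at this dose. EF5 is routinely used as a hypoxia marker at around 100 µM or more, and substantial hypoxic killing by simple 2-nitroimidazoles generally takes hundreds of micromolar to millimolar concentrations. You are adding 10 µM and cleaving about 1 µM, with each cleavage also releasing a drug active at nanomolar levels. Any contribution from the tag should be minor beside that, so it is reasonable to attribute the extra apoptosis to released panobinostat.

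Anti-EF5 staining should be stronger in the hypoxic treated cells, because the reduced tag binds cellular proteins, and low in air. That shows where the mask was reduced, while DAPI gives you the death readout.

Calculate the apoptotic fraction for each repeat, subtract the vehicle value at the same oxygen level, and compare those increases using the three repeats as your replicates. Blind scoring of 200 cells per condition should be ample for the large difference expected.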